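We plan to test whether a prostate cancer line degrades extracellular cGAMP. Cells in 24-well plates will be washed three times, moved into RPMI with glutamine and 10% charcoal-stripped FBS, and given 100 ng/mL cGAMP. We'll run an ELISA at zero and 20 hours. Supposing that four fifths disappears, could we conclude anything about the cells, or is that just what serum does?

Leftover growth medium is the usual concern, but your three washes should deal with that.

Look instead at "what serum does", which credits a treated material with the behavior of its untreated source. Processing can take away more than it targets, even when the bulk composition hardly changes. Anyone who subtracts a background remembered from the original material may then be subtracting real signal.

Your remembered background is the ENPP1 activity of ordinary FBS. Assign that to stripped serum, and you would underestimate degradation by your cells, perhaps calling an active line negative.

Although stripping is aimed at small molecules, stripped FBS can lack cGAMP-hydrolyzing activity, for reasons unknown. Most added cGAMP should last overnight unless cells provide active ENPP1, so a loss of four fifths would point toward your cells.

That expectation rests on one commercial product, so include cell-free wells with your lot. Calculate recovery as final over starting concentration, and cell-dependent loss as one minus the ratio of recovery with cells to recovery without. Give further wells an ENPP1 inhibitor 30 minutes before the cGAMP. If cell-free recovery is nearly complete and the inhibitor prevents the loss, you can attribute it to cellular ENPP1.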